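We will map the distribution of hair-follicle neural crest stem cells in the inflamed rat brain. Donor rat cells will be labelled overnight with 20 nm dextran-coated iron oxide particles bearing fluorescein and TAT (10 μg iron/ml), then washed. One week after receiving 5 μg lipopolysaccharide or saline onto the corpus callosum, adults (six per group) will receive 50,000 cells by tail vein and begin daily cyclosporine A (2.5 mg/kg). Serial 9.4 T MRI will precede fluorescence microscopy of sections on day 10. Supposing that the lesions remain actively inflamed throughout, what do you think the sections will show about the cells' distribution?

The obvious expectation is that labelled cells will gather in and around the lipopolysaccharide lesion, with little in the opposite hemisphere or in saline controls beyond the needle track. Sustained inflammation supplies chemokines, adhesive endothelium and a disturbed blood-brain barrier, all of which favour local retention.

The main threat is delivery. Most cells injected into a tail vein lodge first in the lungs, so only a small fraction of the 50,000 will reach the brain. Both groups share that loss, so it thins the signal without removing the lesion's advantage, although widely spaced sections could miss it. Dying cells can also pass particles to macrophages that enter the same lesion. That would leave the signal in the same place, but counting it as surviving stem cells would require a donor marker and Iba1 or CD68 staining.

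On balance, the expected pattern should hold. The sections will most likely show sparse fluorescein-positive cells concentrated around the inflamed corpus callosum and its vessels, matching any dark spots on MRI, with few or none elsewhere.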